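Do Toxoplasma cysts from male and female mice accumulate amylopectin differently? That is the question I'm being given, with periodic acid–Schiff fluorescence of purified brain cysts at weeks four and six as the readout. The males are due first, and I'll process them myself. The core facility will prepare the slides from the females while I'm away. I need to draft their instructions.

I could easily announce a sex difference that came from the fixative. If the facility fixes and stores cysts in methanol at −20 °C while I use paraformaldehyde and cold buffer, theirs will glow less for the same reserves. Each series would keep its general trend, but I couldn't combine or directly compare the intensities. Simply writing "fix and store" therefore won't do. Their instructions and mine will read the same: fix in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, then refrigerate in PBS at 4 °C.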